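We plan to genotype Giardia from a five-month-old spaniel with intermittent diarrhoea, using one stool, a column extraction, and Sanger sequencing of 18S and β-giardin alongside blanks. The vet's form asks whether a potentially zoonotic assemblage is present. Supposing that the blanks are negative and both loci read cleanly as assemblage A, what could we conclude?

You would be relying on agreement between related methods, so consider what could mislead them together. Any method that samples a mixture selectively can lose a component, and its partner may lose the same one. These PCRs often miss assemblage B, probably through unequal amplification. That is why two dog-adapted results, C or D, would leave zoonotic status undetermined.

The mistake, however, requires a conclusion resting on something you didn't see. Yours would rest on A, seen twice, and two concordant loci are sufficient to establish presence. Since A is itself potentially zoonotic, you need no further locus. Enter "yes" and report "assemblage A detected at 18S and β-giardin".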